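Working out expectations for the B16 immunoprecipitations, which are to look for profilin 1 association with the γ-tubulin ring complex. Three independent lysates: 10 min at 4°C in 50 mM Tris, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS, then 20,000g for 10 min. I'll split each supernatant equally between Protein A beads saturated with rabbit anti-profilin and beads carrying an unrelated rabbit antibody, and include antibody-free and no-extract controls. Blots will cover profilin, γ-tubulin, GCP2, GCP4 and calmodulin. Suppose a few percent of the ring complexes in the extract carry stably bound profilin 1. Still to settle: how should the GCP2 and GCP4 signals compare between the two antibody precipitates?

If I imagine this giving a wrong answer despite clean controls, the step I suspect first is antibody recognition. Should the anti-profilin bind a ring complex component, or another protein attached to it, GCP2 and GCP4 would come down regardless of profilin. Unrelated IgG, bare beads and calmodulin would all miss that. But it requires a fairly specific cross-reaction, and I see nothing here suggesting one. Precipitating from profilin 1 knockout extract would test it, but I wouldn't expect it to drive the result.

I can also imagine a false negative, because free profilin greatly outnumbers ring complexes and competes for the antibody. Provided the epitope is accessible, though, bound profilin should be captured in about the same proportion as free profilin. As a rough estimate, if 3% of complexes carry it and the beads recover 10–50% of the profilin, I get 0.3–1.5% of the input GCPs. That is normally detectable by blotting and above the background on well-washed beads. The deoxycholate and SDS could strip weak partners, but the supposition is that these complexes are stably bound in the extract, so that worry is already answered.

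Finally, rabbit heavy chain near 50 kDa could obscure γ-tubulin, depending on the secondary antibody. GCP2 at about 100 kDa and GCP4 at about 75 kDa run clear of it under reducing conditions, and the no-extract lanes will reveal any stray antibody bands.

I therefore expect both GCP2 and GCP4 to be clearly enriched in the anti-profilin precipitate in all three lysates, with faint or absent bands in the unrelated-antibody precipitate. They should represent only around a percent of input, so I would load a 0.5–2% input lane for comparison. Profilin should be strongly recovered, γ-tubulin should follow the GCPs, and calmodulin should stay at background. That pattern would support association with the complex, whether direct or bridged.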